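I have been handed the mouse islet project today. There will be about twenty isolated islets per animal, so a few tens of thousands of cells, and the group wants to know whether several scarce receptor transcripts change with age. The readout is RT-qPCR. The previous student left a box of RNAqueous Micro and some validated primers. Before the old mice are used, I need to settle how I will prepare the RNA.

My worry is genomic DNA passing for scarce transcript. I cannot rely on the DNase in that box, since DNA can persist through it and a further digest. I will start with RNeasy Plus Micro, whose eliminator column needs no help to clear most DNA from tiny samples.

That expectation comes from limited zebrafish work, so spare islets go first. I will amplify 2 ng of RNA without reverse transcription, using no-template controls, a genomic reference assay and a mouse B1 repeat assay. Being multicopy, B1 shows residue the reference misses. Faint B1 alone permits proceeding, but both amplifying means digesting and retesting.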